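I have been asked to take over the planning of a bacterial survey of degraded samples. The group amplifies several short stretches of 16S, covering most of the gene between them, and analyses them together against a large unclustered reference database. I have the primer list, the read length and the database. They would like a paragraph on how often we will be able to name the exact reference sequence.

My instinct is to write "usually", but coverage cannot justify that. What matters is whether each entry has even one neighbour that looks identical where we read. In a crowded database, most do. For six regions spanning about 80% of the gene, I should expect only around two in five unclustered Greengenes entries to be unique, against one in five for V4.

Those rates may not transfer to our primers, so I need a count. I will settle the treatment of duplicates and ambiguous bases, then run in silico PCR on everything, tolerating two mismatches per primer. After trimming to the bases actually read, minus primers, I will group entries that agree everywhere, recording non-amplification as a distinct state. The fraction that amplify and have no companion is my answer. Recounting as each region is added will show what it buys.

I must not confuse smaller groups with resolved ones, since a group can shrink a hundredfold and still hold dozens. My paragraph will promise groups wherever sequences tie, and note that genus calls often need just one region.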